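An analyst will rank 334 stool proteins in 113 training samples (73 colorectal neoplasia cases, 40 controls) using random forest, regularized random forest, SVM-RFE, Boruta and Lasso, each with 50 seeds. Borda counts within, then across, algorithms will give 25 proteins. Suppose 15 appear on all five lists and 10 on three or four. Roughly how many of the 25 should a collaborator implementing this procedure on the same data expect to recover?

Your collaborator's seeds will change the bootstrap samples, Boruta's shadow features and any cross-validation folds, so individual runs could rank proteins quite differently. However, averaging 50 runs cuts that random variation roughly sevenfold, and combining five algorithms damps it further. To replace a large part of the list, the remaining noise would have to move many proteins across the cutoff. That is unlikely when 15 appear on all five lists and the other ten have majority support. Mainly those near rank 25 are exposed.

The less visible step is tie handling. Lasso gives many proteins zero coefficients, and ranking these by column order would feed arbitrary points into the Borda count. Differences in package defaults could also shift ranks. With the same procedure these choices should be shared, and minor discrepancies would again mostly affect borderline proteins. The modest sample size matters for reproducing the list in new patients, but your collaborator has the same 113 samples.

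As a rough estimate, expect about 23 to 25 of the 25 with fresh seeds, almost certainly including the 15 unanimous proteins, with any swaps near the bottom. Identical code, software versions and seeds should return all 25.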